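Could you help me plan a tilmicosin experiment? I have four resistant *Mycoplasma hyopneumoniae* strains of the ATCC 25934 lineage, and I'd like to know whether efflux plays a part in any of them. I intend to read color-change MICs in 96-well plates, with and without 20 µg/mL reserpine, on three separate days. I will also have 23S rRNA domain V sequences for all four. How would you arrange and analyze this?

First, bring the reserpine down to a final 5 µg/mL. Adding 20 µg/mL inhibits this lineage even without antibiotic, so wells could stay unchanged and give you a low MIC unrelated to efflux. Reserpine itself is probably responsible, though the solvent remains a possibility. Growth is normal at 5 µg/mL. That knowledge comes from one medium, so if yours may differ, first compare antibiotic-free growth at 5, 10 and 20 µg/mL with matched solvent and untreated cultures.

Give both tilmicosin series the same solvent concentration. For each strain, add reserpine-only, solvent-only and untreated wells, and accept the run only when all three change color together.

Divide the MIC without reserpine by the MIC with it, and set the ratio beside the sequence. Strains with no detected target mutation can drop a hundredfold or more. Domain V mutants may stay put, or drop about fourfold while remaining highly resistant. An unchanged MIC doesn't exclude efflux, since this dose may not give the full shift. Report reproducible ratios of four or more as suggestive of efflux.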